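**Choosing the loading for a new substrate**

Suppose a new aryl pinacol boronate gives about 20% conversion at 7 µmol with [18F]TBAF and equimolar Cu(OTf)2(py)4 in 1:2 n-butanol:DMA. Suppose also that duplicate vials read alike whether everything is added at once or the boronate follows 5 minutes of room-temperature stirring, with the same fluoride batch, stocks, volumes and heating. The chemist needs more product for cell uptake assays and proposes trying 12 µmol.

A higher loading is the right next experiment. It is premature when a change in addition order would achieve more, as with the para boronate precursor of [18F]PPY1. There, stirring copper with fluoride for 5 minutes beforehand roughly doubles conversion at 7 µmol. Other scaffolds need not share that benefit, and matched duplicates are the way to find out. In this example they already show no gain. The chemist should therefore go to 12 µmol, keep the copper equimolar, hold the volumes and heating constant, and measure conversion again by radio-TLC.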